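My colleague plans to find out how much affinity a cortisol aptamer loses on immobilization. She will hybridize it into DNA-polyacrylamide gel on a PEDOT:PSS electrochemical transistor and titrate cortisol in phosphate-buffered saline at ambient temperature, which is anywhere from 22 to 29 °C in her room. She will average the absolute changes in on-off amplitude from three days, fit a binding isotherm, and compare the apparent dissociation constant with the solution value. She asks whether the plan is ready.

Before titrating, she should measure the signed response to one dose at about 21, 25 and 35 °C, and at the temperature for which she wants the affinity. The dose should be near saturation and well above the solution dissociation constant, since the gel-bound aptamer may appear weaker.

This matters because temperature can change the direction of the signal in this system. Cortisol can reduce the amplitude near 20 °C and increase it near 35 °C. The evidence extends to two sequences, only one of which is known to fall silent at 25 to 30 °C while continuing to bind in solution. If hers is similar, a warm afternoon would give a flat titration that she might blame on immobilization. Averaging days would mix responsive and silent runs, and absolute values would hide any reversal.

I would revise the remaining steps as follows.

1. Include vehicle-only and nonspecific DNA controls at every temperature. Proceed when the responses repeat and the controls are flat. A sign change in a control suggests an artifact that needs tracing.
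2. If she uses several device batches, check that they agree in sign, without expecting equal amplitudes.
3. Titrate separately at each responsive temperature, holding it steady. Fit ΔA = ΔAmax × c/(Kd,app + c), where ΔA is the signed amplitude change and c is the free cortisol concentration. Allow ΔAmax to be positive or negative.
4. Fit no constant where the signal vanishes. Run isothermal titration calorimetry at that temperature instead, and look for a binding curve clearly different from the dilution control. She will need much more material, and the result will apply to the free aptamer only.

The plan is ready once those changes are made. She should quote each apparent constant with its temperature, and compare it only with a solution value for that same temperature.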